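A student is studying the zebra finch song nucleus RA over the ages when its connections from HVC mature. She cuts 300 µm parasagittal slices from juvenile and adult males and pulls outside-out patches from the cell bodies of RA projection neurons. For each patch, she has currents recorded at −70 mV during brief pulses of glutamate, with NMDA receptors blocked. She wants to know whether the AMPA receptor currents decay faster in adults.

**1. When does the cutting plane distort measurements in RA?**

It does so when the result depends on how many HVC axons remain connected, as with total input strength or input number. A straight parasagittal cut can sever these axons between the stimulating electrode and RA. For such work, limited evidence favors mounting each hemisphere dorsal side down on a ramp of about 26°, then judging the plane by the maximal evoked current.

**2. Does this student need to change her slices?**

No. Her currents come from glutamate applied directly to excised membrane. No axon carries the stimulus, so losing HVC fibers cannot remove part of the response. Her ordinary parasagittal slices are suitable.

**3. How should she make the comparison?**

She should average the responses from each patch and fit the decay. If two exponentials are needed, the weighted time constant is (A₁τ₁ + A₂τ₂)/(A₁ + A₂), where A is each component's amplitude. She can then compare ages at matched temperature and pulse duration, treating birds as the independent units. Her conclusion will apply to somatic receptors.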